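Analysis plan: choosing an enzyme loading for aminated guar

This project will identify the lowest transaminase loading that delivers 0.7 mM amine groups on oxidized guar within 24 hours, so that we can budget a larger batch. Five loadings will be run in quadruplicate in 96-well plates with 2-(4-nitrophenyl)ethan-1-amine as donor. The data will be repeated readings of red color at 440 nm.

Choosing a loading requires true concentrations, which an opaque suspension of red precipitate cannot reliably provide. We will therefore shake plates inverted under clear adhesive film, with liquid touching the adhesive, so that the precipitate forms a transparent coating. Plates will be turned upright only for reading through that film. Seals will never be replaced, because losing the coating would exaggerate the enzyme requirement.

Fully reacted 0.1–1.0 mM pyruvate standards, handled alike, will convert blank-corrected absorbance to concentration. We will select the lowest loading reaching 0.7 mM and confirm its yield directly before budgeting.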